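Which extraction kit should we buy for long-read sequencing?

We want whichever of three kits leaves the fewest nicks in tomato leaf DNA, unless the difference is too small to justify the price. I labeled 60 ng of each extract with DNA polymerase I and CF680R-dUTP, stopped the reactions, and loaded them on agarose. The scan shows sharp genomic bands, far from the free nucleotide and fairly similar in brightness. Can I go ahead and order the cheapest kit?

Best answer: Don't order yet. CF680R-dUTP stocks can carry fluorescent impurities that migrate with genomic DNA, so even sharp bands can overstate incorporation. That shared background could make quite different kits look alike.

Repeat the labeling and put each stopped reaction through a P30 gel-filtration spin column before loading. It holds back small molecules and lets DNA through. Treat no-DNA and no-polymerase controls, both with full dye, the same way, and confirm that they are nearly blank. Subtract the no-polymerase signal, divide by the recovered DNA in each band, and then compare kits.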